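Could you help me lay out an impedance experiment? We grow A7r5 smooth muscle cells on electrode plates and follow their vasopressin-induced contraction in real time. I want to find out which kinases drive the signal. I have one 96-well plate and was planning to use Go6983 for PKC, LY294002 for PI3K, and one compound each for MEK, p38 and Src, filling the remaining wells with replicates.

Cut the panel to PKC and PI3K, and spend the freed wells on independent tests. Your cells carry L-type calcium channels, which both Go6983 and LY294002 reportedly affect. Two flattened traces could therefore have a single cause unrelated to either kinase. Extra replicates, viability stains and phosphorylation controls would never reveal it.

First, look up other overlapping off-targets at your doses. Then give each inhibitor a partner of unrelated chemistry, using wortmannin (1 µM at most) for PI3K and a pseudosubstrate peptide for PKC. Give nifedipine and diltiazem their own wells. Run short dilution series with and without vasopressin, since drugs may shift baseline impedance. Include PMA alone to ask whether activating conventional and novel PKCs suffices.

In sister cultures, confirm that kinase suppression lasts for the whole recording. Wortmannin needs replenishing during long runs.

Assign a kinase only where the partners agree. If an effective partner leaves contraction intact while both channel blockers prevent it, provisionally favour the channel. Follow up by knocking it down and measuring whether the original drugs reduce calcium entry.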